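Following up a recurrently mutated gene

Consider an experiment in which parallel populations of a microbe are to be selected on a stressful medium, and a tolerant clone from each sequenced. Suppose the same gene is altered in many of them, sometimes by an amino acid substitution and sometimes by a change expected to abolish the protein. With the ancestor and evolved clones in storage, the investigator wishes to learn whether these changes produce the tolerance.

An apparent null need not behave like a deletion. In haploid S288c yeast on high-NaCl plates, evolved PMR1 alleles, even a start loss, confer resistance, whereas deletion sensitises. Both confer lithium resistance, so a related stress can mislead. In another system, begin by rebuilding one apparent null at its native locus in the ancestor. Compare it with the deletion, ancestor and evolved clone on the selecting medium. Where reconstruction and deletion both match the evolved clone, let the deletion stand in. Where either differs, test causality with the exact evolved alleles and retain the deletion only for comparison.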